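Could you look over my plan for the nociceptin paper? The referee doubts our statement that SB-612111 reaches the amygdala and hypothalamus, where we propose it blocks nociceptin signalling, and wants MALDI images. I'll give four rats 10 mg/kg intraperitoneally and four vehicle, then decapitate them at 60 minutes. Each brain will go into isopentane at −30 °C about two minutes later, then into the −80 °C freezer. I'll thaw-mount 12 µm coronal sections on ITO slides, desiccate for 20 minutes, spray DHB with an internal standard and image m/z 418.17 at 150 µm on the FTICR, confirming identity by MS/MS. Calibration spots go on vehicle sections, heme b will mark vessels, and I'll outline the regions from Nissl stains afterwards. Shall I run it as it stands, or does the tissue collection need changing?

The collection has to preserve where the drug was at sixty minutes, so I'm asking what could change after decapitation. Two minutes before freezing would matter if I were imaging nociceptin itself or a labile metabolite. SB-612111 is a synthetic small molecule with no readily hydrolysed ester or amide, so I see no reason for appreciable loss in that time. Heat stabilisation would risk the anatomy for no clear gain.

Could it move? With circulation stopped, a lipophilic amine that associates with tissue should diffuse very little compared with regions a millimetre or more across. Isopentane at −30 °C freezes a rat brain promptly with little cracking, and thin sections dry quickly after thaw mounting. Slight spreading during mounting or spraying should not alter a regional answer at 150 µm.

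Drug remaining in blood could be mistaken for penetration, since the brains aren't perfused. However, blood typically occupies only a few percent of brain volume, and heme b will show whether the signal follows vascular content, even though individual capillaries won't be resolved. Perfusion would add delay and could wash drug out. The median eminence lacks a normal barrier, but the images and Nissl outlines should distinguish a local hotspot there from signal across the hypothalamus and amygdala.

That leaves mistaken identity and uneven ionisation. Accurate mass, MS/MS and vehicle brains address the first, while the sprayed standard addresses the second and the tissue calibration shows what can be detected. Four treated rats are reasonable for demonstrating presence, which is what the referee questioned.

I can't promise how strong the signal will be, but I'm confident the collection suits this compound and this question. I would run it as it stands.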